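Can a permanent genetic change fade from a culture within days?

A viral reporter inserted into the chromosomes of T cells is inherited at every division, yet copies per cell can fall within a week. Cells expressing viral genes are probably outgrown, so a late count misrepresents how much insertion took place.

Likewise, after a gene editor is delivered with the polymer polyethylenimine, the share of edited cells can drop although the edit is harmless. Those cells probably took up the most toxic polymer, and fall behind their neighbours.

Neither change has to be erased. Its carriers need only multiply more slowly than the rest.

Exercise

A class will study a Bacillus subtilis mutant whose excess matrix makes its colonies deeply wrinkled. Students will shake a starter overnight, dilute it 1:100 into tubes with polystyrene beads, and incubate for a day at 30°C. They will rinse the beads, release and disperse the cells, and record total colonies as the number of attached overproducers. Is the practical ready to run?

Solution

The plan takes a demanding trait through two rounds of growth and assumes that everyone still has it. Any variant excused the demand will meanwhile increase its share. Matrix production is the handicap here, as viral expression and polymer uptake probably were above, so the total may overstate attached overproducers. Unlike polymer damage, this cost never wears off, and a recovery period would not help.

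In wrinkly Pseudomonas fluorescens wspF cultures, one shaken overnight and 24 hours with beads can yield 20–40% smooth colonies, probably through suppressor mutations. Sticking to a bead is thus no proof of type. For Bacillus this is a suspicion, which the practical should be amended to test. Use three starters from separate wrinkled colonies, plate each dispersed starter as well as its bead harvest, and score colony forms separately against parental colonies of equal age.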